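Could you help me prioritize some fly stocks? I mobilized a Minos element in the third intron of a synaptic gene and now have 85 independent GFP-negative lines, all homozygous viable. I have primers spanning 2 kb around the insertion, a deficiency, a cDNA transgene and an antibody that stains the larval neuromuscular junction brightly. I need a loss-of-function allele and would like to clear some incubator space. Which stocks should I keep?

Most people would run the PCR and discard everything with a wild-type band. That could cost you your allele, because a Minos line can lack detectable protein despite complete excision and intact exons. Sizing misses tiny or distant lesions, and viability tells you nothing if nulls are healthy.

Keep all 85 until you have stained them. First check that the signal vanishes in homozygous deficiency embryos. Then stain homozygotes alongside positive and null controls of the same stage, avoiding saturation. Subtract each image's background from the mean synaptic intensity to get S, and compute residual signal as (S_line − S_null)/(S_control − S_null). Let variation among controls set your cutoff. Discard only lines with normal staining and no other sign of a lesion.

Cross reproducibly dim lines to the deficiency, compare them with heterozygous controls, and try your cDNA rescue. Then sequence the whole gene, including introns, alongside the parental chromosome and a precise excision that stains and behaves normally. Keep a confirmed allele even if its sequence looks harmless. Nobody knows how common these are.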